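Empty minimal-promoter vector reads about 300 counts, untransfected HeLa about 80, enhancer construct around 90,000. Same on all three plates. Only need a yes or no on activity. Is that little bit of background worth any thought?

No, that background is normal, and your enhancer is clearly active. The 80 counts from untransfected cells are essentially instrument and reagent background, and the rise to 300 is the slight leak expected from a minimal promoter. Your construct is about 300-fold above empty vector on all three plates, far more than differences in transfection could plausibly explain.

Report it relative to the empty vector and call it a yes.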